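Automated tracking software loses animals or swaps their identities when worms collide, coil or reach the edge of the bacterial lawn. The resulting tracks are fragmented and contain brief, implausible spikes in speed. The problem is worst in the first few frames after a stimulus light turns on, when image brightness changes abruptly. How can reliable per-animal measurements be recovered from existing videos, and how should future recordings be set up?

Retrack the existing videos after correcting the brightness change, and keep only segments in which identity is certain. Normalize each frame to a worm-free region, or use separate backgrounds for light on and light off, then apply a local threshold, which also helps at the lawn edge. Treat saturated frames as missing.

Flag collisions and coils by sudden changes in area or length, and reject speeds above roughly 1 mm/s for crawling C. elegans. Join fragments only when there is one plausible match, and interpolate only gaps under about half a second, never across stimulus onset. Tierpsy Tracker supports manual track correction, while idtracker.ai is worth trying when identities must survive collisions.

Check a few videos against blind manual scoring, and report exclusions by condition, because discarding coils selectively removes omega turns. If identities remain uncertain, analyze each stimulus separately and summarize by plate.

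For future recordings, illuminate with 850 nm infrared and put a long-pass filter on the camera to block the stimulus. Lock exposure, gain and white balance, record at 15 to 30 frames per second, and log stimulus timing with a hardware trigger or a small infrared LED in view. Use five to ten worms on a thin, even lawn extending beyond the imaged area, or one worm per well when you need complete individual histories.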